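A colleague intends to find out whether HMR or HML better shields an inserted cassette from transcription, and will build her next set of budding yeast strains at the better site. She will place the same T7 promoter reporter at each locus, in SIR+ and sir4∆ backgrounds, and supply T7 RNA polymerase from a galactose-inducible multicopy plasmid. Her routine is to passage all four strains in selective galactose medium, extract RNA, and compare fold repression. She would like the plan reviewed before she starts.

Base the choice on cultures sampled early after galactose addition. At HMR, silencing represses this kind of reporter about 200-fold at two hours, but only about 2.5-fold during continuous growth in galactose. Passaging would make a strong block look feeble and could point her to the wrong site. The reason for the gap is unknown. Whether HML shows it too has not been established, so she needs to test both regimes there.

I suggest the following procedure.

1. Grow all four strains without galactose, in 2% raffinose with plasmid selection, to an OD600 of about 0.7.
2. Remove an uninduced sample, then add prewarmed 20% galactose to a final 2%. Keep the density steady by topping up with galactose medium.
3. Collect an early time course that includes two hours. At HMR, sir4∆ transcripts should appear by 30 minutes and peak near four hours. Confirm a strong two-hour sir4∆ signal at both loci.
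4. Measure total RNA by RT-qPCR with random primers. A protein assay cannot replace this, because T7 transcripts yield no detectable functional protein.
5. Normalize to ACT1 and, for each locus, divide the sir4∆ value by the SIR+ value. If SIR+ falls below detection, report a lower bound. Two lower bounds cannot rank the sites.
6. Include controls without polymerase, since the derepressed reporter makes some RNA on its own. Check by immunoblot that the strains induce polymerase equally.
7. Harvest continuously grown cultures of the same strains at the same density, and compare their ratios with the two-hour ratios.

Where the two regimes agree, passaging is adequate for that reporter. Where early repression is much stronger, she should report both results, since the early figure does not describe long-term growth in galactose. She should rank the strength of the block at the two sites by timed induction and quote the time with every ratio.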